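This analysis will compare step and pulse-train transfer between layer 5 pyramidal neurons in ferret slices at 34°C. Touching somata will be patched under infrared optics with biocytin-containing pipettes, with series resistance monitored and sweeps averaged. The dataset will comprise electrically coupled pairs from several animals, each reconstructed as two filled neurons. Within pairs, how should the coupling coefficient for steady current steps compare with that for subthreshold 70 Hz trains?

A gap junction acts approximately as a resistor feeding the resistance and capacitance of the receiving cell. During a steady step, the capacitance finishes charging, and the coupling coefficient is set by the junctional and input resistances. During rapid pulses, much of the junctional current goes into charging the membrane, so less voltage is transferred.

If this analysis gave a wrong answer despite stable series resistance and clean averages, the likeliest hidden step would be patching. With touching somata, both pipettes could seal onto one neuron, giving apparently strong coupling with almost no delay or frequency dependence. However, every included pair is reconstructed as two filled neurons. For the error to survive, a second cell would have to fill through dye coupling or an abandoned patch attempt, and well enough to be reconstructed. That could happen occasionally, but it would have to recur in much of a dataset from several animals to erase the difference. This is unlikely, and such recordings would stand out through nearly identical voltages and spikes on both channels.

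A second concern is that imperfect bridge balance could inflate the injected cell's voltage and exaggerate attenuation of brief pulses. With series resistance monitored and compensated, this should affect the size of the difference without creating it. Assuming a rough membrane time constant of 10–20 ms, the corner frequency is about 8–16 Hz, well below 70 Hz.

Within pairs, the steady-step coefficient should therefore be clearly larger than the 70 Hz coefficient. As a rough estimate, the pulse-by-pulse fluctuation will transfer at a tenth to a third of the steady value, with less attenuation in very strongly coupled pairs. The follower's response should be smoothed and delayed. Any summed depolarisation beneath the train will transfer nearly as well as a step, so it should be measured separately from the ripple.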